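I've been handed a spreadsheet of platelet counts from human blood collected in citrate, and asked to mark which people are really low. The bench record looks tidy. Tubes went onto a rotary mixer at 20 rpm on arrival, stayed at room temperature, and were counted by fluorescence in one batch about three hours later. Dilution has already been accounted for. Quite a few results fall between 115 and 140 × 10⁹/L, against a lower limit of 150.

Divide these counts by 0.70 before calling anyone low. My instinct was to allow 10–20% for citrate, but that fits a tube left standing. Even gentle rotation clumps platelets, roughly doubling the three-hour loss to about 30%. Fluorescence counting won't recover them, and the dilution factor only accounts for the liquid anticoagulant.

That changes my answer. With a 15% allowance, 115 becomes 135 and still looks low. With 30%, it becomes about 164, so this whole group is probably normal. I'll keep the measured values and add a column labeled as approximate, because individual losses vary widely and our analyzer may behave differently. Confirmation needs a fresh draw, counted promptly.

For those draws I'll request EDTA, whose counts barely move on a mixer. Anyone whose platelets clump in EDTA needs citrate counted immediately, or magnesium sulfate if there will be a wait. I must specify that tubes stay upright and still, with inversion only at collection and before counting. Magnesium sulfate holds well in a rack, but three hours of rotation costs it about a third too.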